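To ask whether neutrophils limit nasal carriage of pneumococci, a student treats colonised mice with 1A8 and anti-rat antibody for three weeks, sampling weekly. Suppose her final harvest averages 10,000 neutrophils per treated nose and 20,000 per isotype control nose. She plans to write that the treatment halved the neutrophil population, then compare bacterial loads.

Each total sums two subsets. Imagine controls contain 8,000 Siglec-F+ and 12,000 Siglec-F− cells. Treated noses could contain 4,000 + 6,000, halving both, or 400 + 9,600, losing 95% and 20%. Identical totals thus represent different tests of bacterial control, and prolonged dosing can favour the second kind.

It follows that she must report 100 × (1 − treated mean / time-matched control mean) for each subset at every sampling. Reports of this skew are mixed, so she should regate her files to see which occurred.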